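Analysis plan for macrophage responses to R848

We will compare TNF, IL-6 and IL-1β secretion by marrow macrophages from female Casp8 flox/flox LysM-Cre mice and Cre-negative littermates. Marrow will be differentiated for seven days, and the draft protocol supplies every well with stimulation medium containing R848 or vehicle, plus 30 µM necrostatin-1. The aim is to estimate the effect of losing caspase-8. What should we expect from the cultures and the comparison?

The draft puts necrostatin-1 in every well, so it would measure caspase-8 loss only under RIPK1 inhibition. The inhibitor suppresses ATP-independent IL-1β secretion and some TNF and IL-6 responses to TLR ligands, and could conceal a genotype effect. We will therefore restrict it to a parallel arm.

Marrow of this genotype can yield deficient macrophages without rescue, sometimes with more death at rest. Findings vary between laboratories and evidence on yield is limited, so we will not assume a cell number in advance.

1. A one-week pilot will use about three mice per genotype. Each marrow will be divided between our usual medium and DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF. The latter is workable but has not been shown to be superior.
2. Cells will be replated on day 6 at 1.75 million per well in six-well plates.
3. On day 7, we will record viable yield, caspase-8 protein, residual floxed allele and resting LDH release. LDH will be measured again after R848.
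4. The primary analysis will compare genotypes without inhibitor, with the mouse as the unit of replication. The secondary analysis will ask how much necrostatin-1 changes that difference. Cell death will be reported beside each cytokine.

Persistent caspase-8 will be taken to suggest weak Cre activity or overgrowth by undeleted cells, and those cultures will not be analyzed as knockouts. If yield is poor or death is high, we will try a Ripk3- or Mlkl-deficient background with matched controls, recognizing that Ripk3 loss alters cytokine responses and may leave resting death unchanged. If yield and deletion are good and death is modest, the study will proceed without rescue in whichever medium works, with deletion confirmed in every batch.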